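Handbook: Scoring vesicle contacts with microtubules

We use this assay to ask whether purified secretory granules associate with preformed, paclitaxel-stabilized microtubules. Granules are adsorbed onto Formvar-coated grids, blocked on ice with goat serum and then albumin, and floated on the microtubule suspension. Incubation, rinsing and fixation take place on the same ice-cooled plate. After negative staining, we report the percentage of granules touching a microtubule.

1. Check the temperatures between blocking and fixation. Formvar blocked only on ice can hold microtubules once it is moved to 37°C, possibly because warming exposes unblocked sites. Assays with that shift need another serum block at 37°C before tubulin is added. These grids stay cold until fixed, so the usual block is appropriate.

2. Block on ice with 10% normal goat serum for 10 minutes, then 5% bovine serum albumin for 3 minutes, to cover free film. Rinse in cold buffer and continue with the incubation as written.

3. Carry a granule-free grid through the procedure. This routine blank shows how many microtubules the film retains by itself.

4. Prepare latex beads of about the granules' size with identical blocking. Some particles will touch a microtubule by chance, and the beads estimate how often.

5. Photograph random fields and divide the number of particles touching a microtubule by the number counted, separately for granules and beads. A granule fraction clearly above the bead fraction supports association under these cold conditions.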